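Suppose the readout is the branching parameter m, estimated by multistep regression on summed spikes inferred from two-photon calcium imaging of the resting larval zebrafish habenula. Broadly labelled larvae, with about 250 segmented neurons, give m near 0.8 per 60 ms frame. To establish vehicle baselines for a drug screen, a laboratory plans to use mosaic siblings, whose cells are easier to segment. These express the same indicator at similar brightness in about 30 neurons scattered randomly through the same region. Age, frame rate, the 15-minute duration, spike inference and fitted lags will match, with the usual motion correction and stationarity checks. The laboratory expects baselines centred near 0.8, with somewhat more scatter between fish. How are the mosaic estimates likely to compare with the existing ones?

The laboratory's expectation has a reasonable basis. In a branching process, random subsampling scales down the correlations at nonzero lags by a common factor, and multistep regression absorbs that factor into its amplitude. Recording length also seems adequate. An m of 0.8 per 60 ms implies a decay time of about 270 ms, so 15 minutes spans over 3,000 decay times. Matched age, brightness and processing, together with the motion and stationarity checks, address the obvious differences between groups.

The remaining question is whether inferred spikes meet the condition for that invariance. Whatever is private to each cell must either vanish at the fitted lags or decay at the same rate as the shared activity. Calcium transients last hundreds of milliseconds or longer, and imperfect inference can spread one event over several frames. Intrinsic bursting adds further single-cell memory. Both can fall within the timescale being fitted, and nothing stated excludes them.

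Their weight depends on cell number. The autocovariance of the sum contains one term for each neuron and one for each pair, so the shared contribution relative to the private one scales with the number of neurons minus one. Going from 250 to 30 reduces that ratio almost ninefold. For illustration, if the average pairwise covariance at short lags were 2% of the single-cell autocovariance, shared activity would supply about 83% of the signal in broadly labelled fish but only 37% in mosaics. Identical processing would then be fitting a different mixture of decays, which a free amplitude cannot correct and more fish cannot average away.

The mosaic estimate should therefore move towards the single-cell timescale. Brief inference smearing would lower it, with an effective decay of 150 ms giving m near 0.67, whereas slow residual calcium or long bursts could raise it. It would stay near 0.8 if shared activity still dominated or the two timescales happened to agree.

I would expect a systematic shift as well as more scatter, more likely downward, though its size and sign are unmeasured. Before adopting mosaics, the laboratory should repeatedly draw 30 random neurons from each existing recording and rerun the identical fit. That distribution, rather than 0.8, should set its expectation for the mosaic baselines.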